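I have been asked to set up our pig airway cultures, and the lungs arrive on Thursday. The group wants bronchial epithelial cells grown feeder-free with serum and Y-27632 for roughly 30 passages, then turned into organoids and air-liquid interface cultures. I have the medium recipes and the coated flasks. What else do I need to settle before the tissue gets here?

Most people would book the regular incubator, since airways breathe air. But I will be multiplying basal cells, whose niche may contain less oxygen. Thirty passages in room air leaves them looking fine, although their inserts and organoids almost always come apart, even if differentiated in low oxygen.

So I will reserve an incubator at 2% O₂ from Thursday onward, switching to ambient only for differentiation and keeping Y-27632 throughout. The evidence is slim, so I will watch late-passage trial inserts for three weeks before relying on them.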